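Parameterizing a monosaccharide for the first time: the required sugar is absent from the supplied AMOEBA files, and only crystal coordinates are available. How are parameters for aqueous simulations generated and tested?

Use Poltype 2, which automates AMOEBA parameterization with Tinker and Psi4 or Gaussian. Crystal coordinates are enough to start. Add hydrogens, check the stereochemistry, ring form and charge, and export an SDF file. Treat each relevant anomer separately, since they will not interconvert during simulation.

The usual procedure optimizes the geometry at MP2/6-31G*, derives multipoles at MP2/6-311G(d,p), and refines them against an MP2/aug-cc-pVTZ electrostatic potential. Fit several conformers with different hydroxyl and hydroxymethyl orientations, because crystal packing biases the geometry. Transfer polarizabilities, van der Waals, bond and angle terms from AMOEBA alcohols and ethers. Fit exocyclic torsions last, using 30 degree scans, since they depend on everything else.

Before fitting torsions, check whether Poltype scaled the hydroxyl oxygen quadrupoles by 0.7. This small-alcohol correction weakens hydrogen bonding, and full values suit dilute glucose better, though they worsen diffusion above about 0.5 mol/kg. The best choice for other sugars is uncertain, so test both 0.7 and 1.0 as below, adding hydration free energy if a reliable reference exists.

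Test first against quantum conformer energies left out of the fit and sugar-water interaction energies, aiming for errors below about 1 kcal/mol. Then run three 50 to 100 ns simulations in AMOEBA water, comparing ring and rotamer populations with NMR couplings. Check solution densities at a few concentrations and diffusion after correcting for box size.

Wrong populations usually point to torsions or insufficient sampling, while wrong densities suggest nonbonded terms. Putting glucose through the workflow first is worthwhile because its abundant data expose setup errors. If polarization is unnecessary, CHARMM36 or GLYCAM06 may already cover the sugar.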